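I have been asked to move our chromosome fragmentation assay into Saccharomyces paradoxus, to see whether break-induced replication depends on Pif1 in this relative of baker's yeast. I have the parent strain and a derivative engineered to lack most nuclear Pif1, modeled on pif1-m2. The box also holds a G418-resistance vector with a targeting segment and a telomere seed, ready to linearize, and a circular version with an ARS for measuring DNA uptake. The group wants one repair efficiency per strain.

The uptake circle still contains the telomere seed, and it is going into cells short of nuclear Pif1. In S. cerevisiae pif1-m2, such a circle can yield no transformants although it needs no repair. If that happens here, my ratio will be undefined. A partial loss would be harder to spot, and it would inflate the mutant's efficiency. The evidence comes from one vector in S288C, with no test of mechanism, so I need to find out whether it applies to this species.

First, I will get a CEN/ARS plasmid with the same marker and no telomeric sequence, and confirm that it propagates in the parent.

Second, I will pilot both circles in both strains. I will plate the whole mutant transformation with the seed-bearing circle undiluted, without expecting that to rescue it. The other combinations get a dilution series, since the seed-free plasmid may give more colonies even in the parent.

Third, I will read the raw counts. If both circles fail, I should suspect competence or selection. If only the seed-bearing one fails, and only in the mutant, that suggests a plasmid incompatibility and tells me nothing about repair. To blame the seed itself, I would need the same backbone without it. The original circle is acceptable only if its yield relative to the seed-free plasmid is similar in both strains.

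Fourth, unless it passes that test, I will use the seed-free plasmid throughout. I will split each competent preparation and transform with 100 ng of control or 100 ng of linear vector. Efficiency is (linear colonies / fraction plated) divided by (control colonies / fraction plated).

Finally, I will compare the strains over at least three independent experiments, using the same control for the parent. A better-transforming control lowers every ratio, so I cannot pool values across plasmids. Some repair may persist in the mutant if a little Pif1 still reaches the nucleus.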